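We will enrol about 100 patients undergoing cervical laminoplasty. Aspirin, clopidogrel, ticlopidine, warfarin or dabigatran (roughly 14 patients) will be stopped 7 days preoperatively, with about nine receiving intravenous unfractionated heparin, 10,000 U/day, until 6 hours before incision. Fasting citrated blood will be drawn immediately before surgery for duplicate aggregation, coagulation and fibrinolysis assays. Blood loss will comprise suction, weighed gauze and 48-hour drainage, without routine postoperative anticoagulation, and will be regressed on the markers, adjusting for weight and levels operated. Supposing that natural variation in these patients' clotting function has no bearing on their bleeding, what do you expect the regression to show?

I need to ask whether anything done to these patients or their samples could move both a marker and blood loss, creating an association even though natural clotting variation is irrelevant.

Heparin is my first candidate, since it could prolong the aPTT and increase bleeding in the same nine people. However, 10,000 U/day is a modest dose, with a half-life of roughly an hour or less. Six hours should leave a few percent at most of an already low level. Several days of infusion can lower antithrombin somewhat, but that should not increase bleeding, and heparin-induced thrombocytopenia is too uncommon to expect in nine patients.

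Next I consider the oral drugs. Seven days should clear dabigatran and allow recovery from warfarin. Aspirin and clopidogrel act irreversibly, but with roughly 10–14% of platelets replaced daily, function should be largely restored. Ticlopidine can linger longer. To drive the regression, though, the few patients taking it would need both clearly impaired aggregation and substantially greater bleeding. That is possible but unlikely after a week, and refitting without the 14 treated patients would expose it.

Then there is the handling. A fixed citrate volume makes the plasma citrate concentration depend on haematocrit, which might also relate to measured loss. That matters chiefly above a haematocrit of about 55%, unusual in elective surgical patients. Irrigation fluid on gauze and serous fluid in drains add error to the outcome, but I see little reason for that error to track preoperative markers. Sampling before incision also prevents surgical bleeding from altering the markers themselves.

I therefore expect adjusted marker coefficients near zero, with confidence intervals generally spanning zero and little added explanatory power beyond weight and levels operated. Those two covariates may well predict loss. An isolated marker could reach significance by chance, but the medication protocol is unlikely to manufacture a consistent relationship.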